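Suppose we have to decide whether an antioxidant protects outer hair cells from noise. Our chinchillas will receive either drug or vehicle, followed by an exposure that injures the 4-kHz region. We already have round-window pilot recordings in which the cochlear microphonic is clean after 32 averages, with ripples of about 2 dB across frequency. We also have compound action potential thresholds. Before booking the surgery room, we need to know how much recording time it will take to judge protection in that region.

The schedule depends on how you isolate that region. The ordinary microphonic is dominated by basal cells, so you add a second tone, a suppressor, which saturates cells near its own place. The part of the probe response that disappears is called the residual.

You might put both tones near 4 kHz. But phase rotates quickly at the probe's traveling-wave peak, and neighboring currents mostly cancel. Expect a residual about 18 dB below the probe-alone response. Our ripples promise nothing better, since a component that small can produce them.

First, then, keep the suppressor at 4 kHz and lower the probe to about 1.9 kHz. Probe-driven currents at the 4-kHz place now add nearly in phase, leaving a residual only about 8 dB down. Holding the probe at 4 kHz and raising the suppressor would test the wrong place.

Second, use separate speakers, starting with the probe at 30 dB SPL and the suppressor at 55. Modeling suggests that intense suppressors can hide lost amplification. Subtract complex amplitudes at the probe frequency: residual = CM(probe) − CM(probe + suppressor).

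Third, calculate the time. Matching probe-alone signal-to-noise for a residual D dB down takes 2 × 10^(D/10) times the averages, assuming independent noise. If 32 suffice at your probe frequency, book about 400 per condition. Neighboring tones would need about 4,000.

Fourth, estimate noise from half the difference between repeats. Require baselines 6 dB above noise and agreement within about 5 dB. For probes below 2 kHz, watch for steep phase slopes, which suggest neural contamination.

Finally, sweep at a fixed ratio before and after exposure, and plot the loss against suppressor frequency. A 35-dB threshold notch should cost roughly 15 dB, and protection should shrink that loss. These figures rest on limited evidence, so pilot several neighboring frequencies before fixing the schedule.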